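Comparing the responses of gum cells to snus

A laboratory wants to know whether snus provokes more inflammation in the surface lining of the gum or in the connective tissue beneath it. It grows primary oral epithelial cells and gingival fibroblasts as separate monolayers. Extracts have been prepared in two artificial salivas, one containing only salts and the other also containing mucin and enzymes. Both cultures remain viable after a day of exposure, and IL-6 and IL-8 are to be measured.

Comparison with untreated wells would confuse responses to snus with responses to saliva. In epithelial monolayers, even the salt recipe at 5–20% can increase IL-8 up to roughly 15-fold despite normal viability. Complete saliva can raise epithelial IL-8 and lower IL-6, yet raise both in fibroblasts. An apparent difference between cell types may thus owe nothing to tobacco.

Recipe, percentage and model must be selected together. Expose each cell type to each blank saliva at 1, 2.5, 5, 10 and 20%, and calculate for each cytokine:

Vehicle effect = blank saliva ÷ medium control.

Keep the highest percentage that meets a limit fixed in advance from control variability. Hold it constant across doses, and calculate:

Product effect = extract ÷ matched blank.

Present both ratios with the absolute concentrations. Where no percentage is acceptable, extract in medium or qualify full-thickness tissue, whose IL-8 appears less affected although its IL-6 may drop.

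These patterns rest on limited evidence. Verify them with additional donors, and establish that a known inflammatory stimulus remains detectable in the selected vehicle.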